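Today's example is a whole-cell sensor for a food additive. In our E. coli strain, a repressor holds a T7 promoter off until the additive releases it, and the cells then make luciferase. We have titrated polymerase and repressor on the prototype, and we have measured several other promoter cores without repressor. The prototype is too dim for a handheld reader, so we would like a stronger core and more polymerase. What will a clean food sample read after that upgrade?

You might expect enough repressor to bring any version down to background, or at least to the prototype's floor. Both guesses flatter the upgrade. These promoters keep a leak that extra repressor cannot remove, and ten times the drive gives about ten times the leak above background.

Drive is x = T/K_A, the polymerase level divided by the core's activation constant. We write the output as

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Your polymerase titration supplies background β, maximum α, the prototype's K_A and the exponent m. Let m float, and expect something near 1.3 for T7. Your titration of repressor R supplies K_R and n from its slope and position, and δ = (floor − β)/x from its plateau. Those three belong to the repressor and operator arrangement, so keep them when you swap cores. Each new K_A comes from unrepressed output below polymerase saturation.

Notice that δx sits outside the fraction. Brightness saturates while the blank keeps climbing, so excess drive costs you contrast. Choose the lowest drive your reader can use, and confirm its blank experimentally.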